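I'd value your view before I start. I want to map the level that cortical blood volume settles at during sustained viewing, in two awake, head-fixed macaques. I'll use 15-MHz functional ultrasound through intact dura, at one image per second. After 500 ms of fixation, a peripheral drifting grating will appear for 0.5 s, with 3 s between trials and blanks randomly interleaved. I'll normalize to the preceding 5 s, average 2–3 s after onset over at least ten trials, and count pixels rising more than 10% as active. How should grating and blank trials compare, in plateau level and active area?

The half-second grating is what stops me. Blood volume takes seconds to respond, so it will rise, peak roughly 2–3 s after onset and fall without ever settling. Your window should show a larger signal and more active pixels in the retinotopically matching cortex than blanks do, but that is a transient peak, and neither its height nor its thresholded area gives you the sustained value. With trials so close, the 5-s baseline also contains the previous response, so blanks may dip below zero.

To measure a plateau, I'd show the grating for roughly 15–20 s with fixation monitored, allow similar recovery time, and average only where the trace has flattened.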